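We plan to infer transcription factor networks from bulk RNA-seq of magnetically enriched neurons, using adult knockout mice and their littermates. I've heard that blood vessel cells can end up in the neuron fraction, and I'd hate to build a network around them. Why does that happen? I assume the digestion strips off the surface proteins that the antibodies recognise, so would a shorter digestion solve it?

Endothelial cells can indeed come through, as can oligodendrocytes, and their varying numbers can resemble co-regulation. Yet other labs get 90% neurons. The reason for the difference is unknown, so I wouldn't rely on changing digestion.

Instead, test one preparation against its unsorted input, looking for much lower vascular and glial transcripts relative to Map2. Clean results need nothing extra. For residual oligodendrocytes, deplete with anti-O4 beforehand. For residual endothelium, try CD31 beads, though their payoff isn't established. Measure cell and RNA recovery as well, and below roughly 100 ng, put both genotypes through one low-input workflow.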